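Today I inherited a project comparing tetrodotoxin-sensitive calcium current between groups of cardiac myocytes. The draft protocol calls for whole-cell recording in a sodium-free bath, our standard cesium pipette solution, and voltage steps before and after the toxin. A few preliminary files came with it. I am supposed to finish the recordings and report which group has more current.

Subtraction isolates everything the toxin blocks, whichever ion carries it. Here that includes Cs⁺ escaping through Na⁺ channels, which opposes the small Ca²⁺ influx and can hide it entirely. K⁺ would do the same. The preliminary files therefore cannot rank the groups or show that either lacks the current.

What I need most is an impermeant internal cation. I will fill pipettes with 150 mM N-methyl-D-glucamine (NMDG), 4 mM Mg-ATP and 5 mM EGTA, titrated to pH 7.3 with HCl. The bath will also be NMDG-based, with 2 mM Ca²⁺, and I will keep Cs⁺, K⁺ and Na⁺ out of both.

Then I can hold at −100 mV, test from −90 to −25 mV, subtract the traces taken in at least 10 µM tetrodotoxin, and normalize to capacitance. Every group gets the same solutions, and I will compare full curves.

I should look at each cell before pooling. If a difference current still points outward, I will dialyze longer and check the recording's stability.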